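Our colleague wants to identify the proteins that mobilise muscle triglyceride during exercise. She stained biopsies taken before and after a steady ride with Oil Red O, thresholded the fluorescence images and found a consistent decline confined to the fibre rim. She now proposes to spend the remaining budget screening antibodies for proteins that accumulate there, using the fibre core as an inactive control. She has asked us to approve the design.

The design depends on the core being inactive, and these images cannot establish that. Oil Red O can show a loss restricted to the rim where BODIPY 493/503 reveals similar losses throughout. It may detect only about half as many droplets, possibly because of high background, and membrane staining may inflate the edge signal. Her consistent results do not help, since all the biopsies received the same dye.

If the core is also using triglyceride, a relevant protein could respond in both zones and be discarded by her screen. She should therefore verify the map before buying antibodies.

She should fix spare cryosections, with each before-and-after pair sharing a slide, and label laminin and fibre type. BODIPY then goes on for 20 minutes in the dark. Imaging should follow within about a day, using 488 nm excitation and a stated emission window.

For analysis, she should define rims 2 and 5 µm deep and hold thresholds constant. Content in each zone is 100 × stained area / region area, reported with droplet size and density. At least 13 fibres per type per biopsy is a reasonable start, adjusted by subsampling a larger pilot. Following the same fibres through serial sections gives a coefficient of variation, 100 × SD / mean, which her effect should exceed. The deciding test is the interaction between region and time.

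If the core loses lipid too, she should screen both zones and use the resting biopsies as controls. If selective loss at the rim persists, her design gains support. The case for BODIPY rests on little evidence, so electron microscopy would be worthwhile before a costly commitment.

Should no recheck be possible, she should drop the assumption of an inactive core. Her existing images remain useful for broad whole-fibre comparisons, which depend less on the choice of dye.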